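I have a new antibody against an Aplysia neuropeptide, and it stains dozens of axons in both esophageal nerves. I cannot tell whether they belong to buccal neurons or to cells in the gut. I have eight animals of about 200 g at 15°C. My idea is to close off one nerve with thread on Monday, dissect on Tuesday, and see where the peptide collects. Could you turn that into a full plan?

Move the dissection to Thursday. Transport speed makes Tuesday seem reasonable, but expect no change after one day and unreliable changes after two. Peptide may never visibly collect. Your signal will be fading in axons cut off from their cell bodies, probably because they degenerate.

1. Anesthetize the animal and keep its body in cooled, aerated seawater. Make a 1-1.5 cm incision in or just above the foot to reach the caudal-ventral buccal mass.
2. Knot 6-0 silk around one esophageal nerve, midway between the ganglion and the first branches, tightly enough to effectively sever it. The other nerve is your control.
3. Suture the wound, seal it with cyanoacrylate, and return the animal to 15°C. It should eat again after a day.
4. **Wait a full 72 hours from tying.**
5. Remove the ganglion with both nerves attached. Fix overnight in 4% paraformaldehyde, 0.2% picric acid and 25% sucrose in 0.1 M phosphate buffer.
6. Immunostain, then compare each segment along its whole length with the control. Looking only across the knot cannot tell you whether one side gained or the other lost.
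7. Read a faded ganglion side as mostly peripheral cell bodies, and a faded gut side as mostly central ones. The connected side may look entirely normal. Fibers that persist in the faded segment may be incompletely degenerated or come from the opposite end.
8. In fresh preparations, backfill with biocytin toward the suspected source and stain for the peptide. Look for double-labeled cells in several preparations, since small neurons often fail to fill.

The three-day interval rests on limited observations of a single peptide and may not be best for yours. I would fix five animals on Thursday and hold three until Saturday. If Thursday's nerves look unchanged, treat them as inconclusive and see what the later ones show.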